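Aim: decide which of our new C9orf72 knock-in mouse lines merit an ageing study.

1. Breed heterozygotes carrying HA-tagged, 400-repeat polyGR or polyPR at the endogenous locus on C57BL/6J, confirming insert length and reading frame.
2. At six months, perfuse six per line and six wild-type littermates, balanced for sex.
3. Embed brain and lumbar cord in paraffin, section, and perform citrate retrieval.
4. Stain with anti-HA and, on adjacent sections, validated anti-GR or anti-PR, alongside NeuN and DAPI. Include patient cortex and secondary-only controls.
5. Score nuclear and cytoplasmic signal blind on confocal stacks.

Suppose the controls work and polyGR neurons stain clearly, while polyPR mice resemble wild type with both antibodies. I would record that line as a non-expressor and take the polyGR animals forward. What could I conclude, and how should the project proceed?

What would a polyPR molecule go through before an antibody reached it? In the neuron, this long, highly charged chain is likely to bind RNA and acidic proteins, perhaps within nucleoli or other dense assemblies. It is then fixed among those partners, dehydrated, embedded in hot wax and heated in citrate. Bound molecules could remain masked, while a poorly fixed soluble pool could be lost. Either way, an expressing neuron might look blank.

Two negative antibodies initially seem persuasive, but both target the same molecule after the same processing. If it is buried or washed out, HA and PR staining fail together. The polyGR mice show that HA detection works on polyGR, which has different conformations and binding behaviour. Patient cortex shows that anti-PR recognises concentrated inclusions, but says little about sensitivity to diffuse protein made from an endogenous mouse promoter.

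I can largely dismiss a frameshift or major repeat contraction, because length and frame are confirmed. Secondary-only slides and wild-type littermates address background, though neither tests for false negatives. Loss of all expressing neurons also seems unlikely if NeuN looks normal. Silencing, poor translation and rapid degradation remain real possibilities, but these sections cannot distinguish them from failed detection.

I would conclude that polyGR is expressed and that polyPR was not detected under these staining conditions. I am confident that calling it a non-expressor would risk discarding a useful line, although I cannot say whether the protein is present. I would take polyGR forward and keep the polyPR colony while making one addition: test fresh-frozen brain and cord from unfixed littermates with a polyPR immunoassay or dot blot, using strong denaturing extraction and nuclease treatment, retaining the insoluble fraction, and including wild-type lysate with and without spiked polyPR. A specific signal would justify ageing that line too. If both fractions are negative despite good spike recovery, I would set the line aside as expressing below a known detection limit.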